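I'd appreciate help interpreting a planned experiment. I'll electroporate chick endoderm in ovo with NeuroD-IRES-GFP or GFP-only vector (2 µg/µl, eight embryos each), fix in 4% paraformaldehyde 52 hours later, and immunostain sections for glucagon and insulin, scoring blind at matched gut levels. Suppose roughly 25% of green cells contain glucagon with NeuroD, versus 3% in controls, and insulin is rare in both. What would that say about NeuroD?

I first wonder whether green really means NeuroD. Both proteins come from one transcript, so green cells should generally have made it, although stable GFP can outlast NeuroD. Green cells lacking it would dilute the effect rather than create an eightfold rise. IRES-driven GFP can also be dim, favouring detection of high expressors, which could shift the percentage but hardly explain that gap.

Then I consider what the handling does. Pulses and DNA can stress endoderm, but controls receive both. Paraformaldehyde retains these hormones well, while dimming GFP somewhat and adding autofluorescence. To mislead me, that background would have to mimic glucagon in about a fifth of green cells in only one group, which is implausible with matched processing and gut levels.

I would therefore conclude that NeuroD is sufficient to drive a subset of early chick endoderm cells into glucagon-expressing endocrine differentiation, with little insulin induction by 52 hours. That fits the early pancreas's bias towards glucagon cells, so insulin may need additional factors or more time. It would not show that NeuroD is normally required, that these are mature alpha cells, or that it cannot contribute to beta-cell development.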